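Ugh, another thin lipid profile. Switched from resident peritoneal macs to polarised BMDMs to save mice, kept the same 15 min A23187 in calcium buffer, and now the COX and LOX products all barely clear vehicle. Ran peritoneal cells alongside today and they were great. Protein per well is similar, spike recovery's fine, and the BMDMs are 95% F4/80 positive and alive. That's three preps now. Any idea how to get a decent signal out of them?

My best bet is the stimulus. Brief A23187 can be a weak trigger in polarised BMDMs even when it works well on peritoneal cells, and your controls make bad ionophore or extraction unlikely. Try sterile-filtered Staphylococcus aureus-conditioned medium at 1% v/v for 3 hours at 37 °C in PBS with 1 mM calcium chloride, which can give substantially more COX and LOX products. Get it ready-made and stick to one batch. Results vary between labs, so run it beside ionophore on one prep, with 1% uninoculated broth as vehicle, a cell-free stimulus blank and a viability check. Titrate dose and time if induction is weak or cells are lost.

The BMDMs may also be short of releasable arachidonate. Resident peritoneal cells are rich in arachidonate and come with plenty of COX-1, 5-LOX and 12/15-LOX, whereas a week in culture gives you cells with leaner stores and less of several of those enzymes.

To find out, split the same prep into vehicle, A23187 (2.5 µM), arachidonic acid (10 µM) alone and both together, for 15 minutes at 37 °C in albumin-free calcium buffer. Use a fresh aliquot and include a cell-free well with arachidonic acid, since it oxidises to HETEs by itself. If substrate restores the signal, supply or release is limiting. Added substrate bypasses cPLA2, though, so if release matters to your question, preload overnight with 10 to 20 µM on fatty acid-free BSA and wash before stimulating.

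If neither change helps much, enzyme expression is the next suspect, and a blot for COX-1, COX-2, 5-LOX and FLAP against peritoneal lysate should show it. For prostaglandins, give 100 ng/mL LPS for 6 to 24 hours and collect that medium. If you polarise with LPS already, you may be washing away your best signal, so assay the spent medium against a medium blank. For leukotrienes, compare unpolarised cells and a short LPS prime of one to three hours, as prolonged LPS can suppress 5-LOX activity. For 12/15-LOX, try 20 ng/mL IL-4 for 48 hours, but don't expect peritoneal levels, as Alox15 can stay undetectable.

Zymosan, at around 100 µg/mL for an hour or two after priming, is another good trigger. You can also use two to three million cells per sample, quench cells and buffer together with two volumes of cold methanol, and reconstitute in less solvent.

If you need strong 12/15-LOX output from endogenous substrate, I'd keep peritoneal cells for that, and save mice by taking lavage and marrow from the same animals.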